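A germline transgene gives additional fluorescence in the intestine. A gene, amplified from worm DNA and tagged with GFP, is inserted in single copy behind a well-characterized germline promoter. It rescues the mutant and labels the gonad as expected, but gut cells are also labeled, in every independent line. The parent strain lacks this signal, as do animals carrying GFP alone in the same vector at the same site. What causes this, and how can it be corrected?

The likeliest cause is an intestinal enhancer or internal promoter within the gene itself. A copy amplified from genomic DNA includes its introns, and worm introns, especially long ones near the 5' end, often contain regulatory elements that work regardless of the promoter placed upstream. Binding sites for GATA factors, which drive intestinal transcription, are plausible candidates, even in a gene known only from the germline. Your controls argue against autofluorescence, the vector and the insertion site, leaving the gene as the source.

Rebuild the construct with the cDNA and insert it at the same site. Intronless transgenes tend to express poorly and be silenced in the germline, so add two or three synthetic introns or use a germline-optimized GFP that contains them. If the gene's own 3' UTR or downstream sequence came along, replace it with the one from your GFP control, or a permissive one such as tbb-2. Then recheck both rescue and pattern in several lines, keeping them at 25°C to discourage silencing.

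The rebuild is also the most practical test. To locate the element, look for ELT-2 binding peaks or clustered GATA motifs on both strands of the introns. Such short motifs often occur by chance, so test the candidate by deleting it or putting it before a minimal promoter driving GFP. Removing only that intron is a good option if you need to preserve alternative splicing.

If the gut signal persists, use smFISH against GFP. Transcripts in gut cells suggest either an element in the coding sequence, which synonymous recoding should remove, or slight promoter leakiness that shows only with the fusion. In that case, try another germline promoter. Protein without transcripts suggests it was made elsewhere. Inherited maternal protein should fade as larvae grow, whereas export and uptake is worth considering if the protein has a signal peptide. As a fallback, add a degron and clear the fusion with intestinal TIR1 and auxin, provided it is cytoplasmic or nuclear.

Until the gut signal is gone, don't take the rescue as proof that the gene acts in the germline, since the intestinal protein could be contributing. Nor does the signal show that the native gene is expressed in the gut. For that, examine the endogenous RNA or protein.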